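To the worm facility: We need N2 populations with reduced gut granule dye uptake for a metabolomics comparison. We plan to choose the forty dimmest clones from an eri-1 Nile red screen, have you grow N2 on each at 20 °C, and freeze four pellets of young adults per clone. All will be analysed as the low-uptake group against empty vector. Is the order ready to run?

Your samples would get their label in a sensitised strain and be produced in an ordinary one. A label may not survive that move, since milder silencing, or silencing confined to fewer tissues, could push a trait the other way.

Here, some "low-uptake" pellets would probably be nearly normal, and a couple could come from unusually bright worms. Those would work against the metabolic differences you are seeking, and look like unexplained outliers.

With this dye, eri-1 does not merely exaggerate the N2 response. Many hits weaken and a few reverse, sometimes severalfold, although the reason is unsettled. Before bulk growth, let us stain both strains on all forty clones, stage-matched, with empty vector and pgp-2 controls. We'll test in both directions and put only clones that dim N2 in your low-uptake group. Any with confidence intervals on opposite sides of zero in the two strains will be repeated and kept as a separate class. Before you interpret their metabolites, we should see whether diluting them with empty-vector bacteria brightens eri-1 too, suggesting depth, and otherwise compare gut with neuronal knockdown.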